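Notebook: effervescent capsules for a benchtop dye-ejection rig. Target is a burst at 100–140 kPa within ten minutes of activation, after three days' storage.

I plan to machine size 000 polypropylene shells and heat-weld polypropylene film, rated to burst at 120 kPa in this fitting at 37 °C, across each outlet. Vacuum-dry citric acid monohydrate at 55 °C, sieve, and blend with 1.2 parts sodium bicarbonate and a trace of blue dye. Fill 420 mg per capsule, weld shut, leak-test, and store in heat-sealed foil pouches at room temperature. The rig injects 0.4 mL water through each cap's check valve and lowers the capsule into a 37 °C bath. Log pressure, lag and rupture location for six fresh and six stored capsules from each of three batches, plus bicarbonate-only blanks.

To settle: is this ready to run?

I'll start with whether there is enough gas. Taking the ratio by mass, 420 mg contains roughly 190 mg of citric acid and 230 mg of bicarbonate, close to the required one-to-three molar ratio. That could yield roughly 65 to 70 mL of carbon dioxide inside a shell holding about 1.4 mL. Only a few percent needs to react to reach 120 kPa above ambient, so dissolved gas, incomplete wetting and endothermic cooling are unlikely to prevent a burst within ten minutes.

That surplus makes storage my next concern, because slight premature reaction could pressurise a sealed capsule. Citric acid monohydrate carries its own water, and the reaction generates more, which foil would do nothing to stop. However, the acid is vacuum-dried at 55 °C before blending, conditions that should remove its crystal water. The bicarbonate avoids that heating, polypropylene holds almost no moisture, and the sealed pouches exclude room humidity. Comparing fresh and stored capsules will then test directly for any remaining deterioration.

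Could the injection itself break the film? The solids leave roughly 1.1 to 1.2 mL of air, so adding 0.4 mL of water should raise the pressure by roughly 50 to 60 kPa. That is substantial but comfortably below the rating, and the bicarbonate-only blanks will reveal this contribution along with bath warming. Bursts may come within seconds, but the target sets no minimum delay.

I also wonder about the film softening or a seam failing first. The rating applies to this fitting at the bath temperature, the film and shell are compatible for welding, and each capsule is leak-tested. Logging pressure and rupture location will distinguish weak welds from proper film bursts.

I would go ahead as planned. I'm fairly confident that the risks of premature reaction, inadequate pressure and rupture on injection are low, and the run already measures what is needed to judge whether stored capsules meet the target.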